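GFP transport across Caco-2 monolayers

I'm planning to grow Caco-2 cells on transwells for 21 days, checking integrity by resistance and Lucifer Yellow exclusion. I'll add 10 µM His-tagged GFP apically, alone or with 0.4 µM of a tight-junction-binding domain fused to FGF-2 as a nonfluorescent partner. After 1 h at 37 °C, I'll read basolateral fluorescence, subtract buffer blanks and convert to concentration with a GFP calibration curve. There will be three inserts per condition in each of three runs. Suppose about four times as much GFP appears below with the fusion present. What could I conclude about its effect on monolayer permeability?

GFP is about 27 kDa and crosses intact Caco-2 monolayers poorly, so its passage is a sensitive measure of barrier function. Could FGF-2 alter that by driving proliferation? A mitogenic response takes many hours, and a Caco-2 cycle takes roughly a day or more. One hour is far too short, especially in a differentiated, contact-inhibited monolayer. With the same GFP dose, insert area and time, the amounts transported compare directly.

If the difference holds across your three runs, you can conclude that 0.4 µM fusion increases apparent permeability to GFP about fourfold over one hour, consistent with loosening of tight junctions and greater passage between cells.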